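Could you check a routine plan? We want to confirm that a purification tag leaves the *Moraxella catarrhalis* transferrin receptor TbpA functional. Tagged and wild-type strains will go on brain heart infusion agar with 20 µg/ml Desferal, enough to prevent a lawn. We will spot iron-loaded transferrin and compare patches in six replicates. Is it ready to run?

Not yet. A patch records that iron arrived, but not how. When two routes deliver the same thing, damage to one can pass unseen. Plants with defective channels between cells can still show the bleaching caused by a mobile RNA, probably because it also travels in sap.

Here, transferrin probably sheds iron that other transporters collect, so a ruined receptor would pass your test. Despite the clear background, cells lacking TbpA grow like wild type at 20 µg/ml.

Add a TbpA-null strain and test 20, 30, 40 and 50 µg/ml. Judge the tag only where the null fails and wild type grows strongly, probably at 30–50. Read both ends of that range, since high Desferal can make even the loss of an accessory protein look like complete receptor failure.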